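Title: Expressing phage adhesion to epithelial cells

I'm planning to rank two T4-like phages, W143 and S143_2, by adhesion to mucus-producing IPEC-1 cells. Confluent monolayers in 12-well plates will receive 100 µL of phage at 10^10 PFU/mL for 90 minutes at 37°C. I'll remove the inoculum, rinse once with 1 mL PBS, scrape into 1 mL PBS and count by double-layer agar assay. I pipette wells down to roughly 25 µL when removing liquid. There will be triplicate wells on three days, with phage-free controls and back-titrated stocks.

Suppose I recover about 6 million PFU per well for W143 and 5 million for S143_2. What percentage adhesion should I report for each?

Let's follow the phage through one well. We add 100 µL at 10^10 PFU/mL, which is 10^9 PFU. Some may bind cells or plastic, or lose infectivity, but most probably stays free. Removing the inoculum leaves 25 µL, holding about 2.5 × 10^8 PFU. We add 1 mL of PBS, mix, and again leave 25 µL, keeping one part in 41. That is about 6 × 10^6 free PFU, which we collect with the scraped cells and count as plaques.

So with no adhesion at all, we expect roughly what you recovered. A residual volume of 23 µL instead of 25 at both removals would turn 6 million into about 5 million. Bound phage may be present too, but we can't separate it from this background, and neither phage-free controls nor back-titration measures carry-over.

The arithmetic gives 0.6% and 0.5% recovery, but we shouldn't report either as adhesion or rank the phages on it. We need four or five gentle washes, with four bringing predicted carry-over to roughly 100 PFU. We should titre the last wash, run phage in cell-free wells, and check that the mucus survives washing. Then we can report recovery above that background as a percentage of input.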